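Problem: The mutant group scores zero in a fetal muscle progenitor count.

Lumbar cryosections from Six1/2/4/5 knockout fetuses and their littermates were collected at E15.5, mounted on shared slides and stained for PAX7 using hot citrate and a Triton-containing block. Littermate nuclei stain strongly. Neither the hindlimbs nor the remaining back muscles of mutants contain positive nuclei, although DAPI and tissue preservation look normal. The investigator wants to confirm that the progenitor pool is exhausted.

This genotype removes regulators of Pax7 itself. Surviving cells may therefore hold too little PAX7 for a protocol that works on the littermate beside them.

To test this, use mutant back muscle located by myosin staining. Hindlimbs lack muscle when Six1 and Six4 are both deleted, so they cannot reveal sensitivity.

**Before blocking, immerse rehydrated sections in −20°C acetone for 10 minutes, then air-dry for 10 minutes.** Continue with the normal block and antibodies. The benefit is not well quantified, and whether citrate should be retained is unsettled. Test each treatment alone and the two together on consecutive sections, omitting primary antibody from a duplicate set. Adopt for both genotypes whichever best shows specific mutant nuclei. Acetone can harm other epitopes and fluorescent reporters, so check any co-stains.

Express counts per muscle area, apart from intensity, and examine MYOD and myogenin for differentiation. Accept exhaustion only once the chosen protocol has detected mutant progenitors somewhere, such as in younger fetuses. Otherwise, record them as undetected under these conditions.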